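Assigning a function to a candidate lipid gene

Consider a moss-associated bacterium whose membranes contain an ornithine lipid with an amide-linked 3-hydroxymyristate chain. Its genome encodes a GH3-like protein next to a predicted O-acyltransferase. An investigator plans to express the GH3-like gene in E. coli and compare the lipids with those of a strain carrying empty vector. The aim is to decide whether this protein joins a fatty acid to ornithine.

A new, identified lipid in the expression strain would answer the question, but its absence would not. A host may fail to provide an enzyme's substrates. The GH3-like OlsH of Singulisphaera acidiphila can produce nothing detectable in living E. coli, yet is clearly active in lysate, where strong activity requires added fatty acid, ATP and Mg²⁺. The negative in cells is thinly documented, and might reflect scarce free fatty acid or product that is lost or undetected. For a homologue this is a risk, which is tested by assaying lysate alongside the cells.

The choice of acid sets a second trap. OlsH gives a far weaker signal with the 3-hydroxy acid implied by its mature lipid than with myristate, palmitate or stearate. Delivery and extraction may contribute, as well as enzyme preference. Since homologues can differ, test both palmitate and, in this case, 3-hydroxymyristate.

Begin with extracts of both strains adjusted to 1.5 mg/mL protein. Separately for each acid and extract, dry 10 µL of a 200 mM acid stock together with 100 µL of 0.1% Triton X-100. Add 10 µL of 1 M Tris at pH 7.9 and sonicate for 20 minutes. Complete each reaction to 200 µL, including 100 µL extract, 35 µM [¹⁴C]ornithine, 4 mM ATP and 2 mM MgCl₂. With OlsH, using 10 mM each of ATP and MgCl₂ gives more activity. After 30 minutes at 30 °C, recover the lipids by Bligh–Dyer extraction and locate the label by thin-layer chromatography.

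A spot missing from the control can be confirmed by LC-MS of pooled unlabelled reactions, or by deleting the gene in the native bacterium. Even an intense palmitate spot does not reveal which acid the enzyme uses naturally.

If cells give an identified product that the control lacks, continue in cells. If only lysate does, adopt lysate and whichever acid gives more signal. If everything is blank, examine soluble expression, test other substrates and run a known active enzyme before rejecting the candidate.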